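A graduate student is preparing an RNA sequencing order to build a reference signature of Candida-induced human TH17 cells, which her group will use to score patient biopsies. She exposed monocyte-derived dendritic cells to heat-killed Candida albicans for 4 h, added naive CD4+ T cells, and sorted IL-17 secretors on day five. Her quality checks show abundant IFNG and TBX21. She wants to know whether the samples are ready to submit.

**1. What might this signature actually capture?**

It might capture the effect of meeting dendritic cells too early. Dectin-1 triggers IFN-β, which induces integrin β8 over roughly 8 to 16 h. Only then can αvβ8 and MMP14 release the active TGF-β that restrains IFN-γ. Adding T cells sooner can reverse their apparent phenotype, and every biopsy score would inherit that bias.

**2. What should precede sequencing?**

She should compare her short priming with 48 h priming and unstimulated controls in matched donors, supplementing some short-primed wells with 20 ng/ml active TGF-β1. After five days at 1:1 and restimulation, she should measure total IL-17+ frequency and the share of those cells making IFN-γ. A large drop in that share under both interventions implicates timing.

**3. How should she define the reference?**

She should sequence both priming conditions, label each with its duration, and check IL10, MAF and PTGDS against IFNG, TBX21, IL1R1 and CXCL3. Neither profile proves pathogenicity in patients. Evidence for 48 h is limited, so she should confirm activation with a TGF-β reporter time course.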